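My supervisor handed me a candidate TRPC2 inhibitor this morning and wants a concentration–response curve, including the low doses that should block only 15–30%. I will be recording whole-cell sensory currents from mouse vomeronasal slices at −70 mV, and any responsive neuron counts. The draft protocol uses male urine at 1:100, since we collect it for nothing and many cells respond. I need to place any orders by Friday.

I should order 17β-estradiol 3,17-disulfate (E1050). Urine would give me about 3 pA, leaving low-dose block below a picoampere and lost in noise. At just 10 nM, E1050 should give roughly 500 pA, so 20% becomes 100 pA. The price is screening, because only a small minority of apical neurons respond, and I will book extra rig days for that. Support for this amplitude is thin and comes from mutant mice, so I will verify it in ours first. Then I will calculate 1 − I(drug)/I(control) within each responder and check washout.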